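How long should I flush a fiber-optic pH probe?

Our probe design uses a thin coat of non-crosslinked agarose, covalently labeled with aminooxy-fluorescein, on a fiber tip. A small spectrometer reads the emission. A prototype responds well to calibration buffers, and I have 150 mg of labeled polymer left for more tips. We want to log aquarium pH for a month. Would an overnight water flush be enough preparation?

**Accepted answer:** Don't count on it. Even thin agarose can hold uncoupled fluorescein for days. Your spectrometer counts bound and free dye together, so gradual leakage could masquerade as pH drift, however clean the flush looks.

Purify the stock before coating, in dim light with solvent-resistant filters:

1. Wash with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. **Dissolve it entirely in 20 mL DMSO**, which takes roughly 90 minutes.
3. **Precipitate fully with acetone**, collect, and wash with 100 mL acetone.
4. **Leave overnight in 200 mL acetone.**
5. Collect, wash with 50 mL water and 100 mL acetone, and air-dry for two days.

This has limited validation, so borrow a confocal to measure fluorescence recovery after photobleaching. In a recast, water-covered 1.5% gel, bleach several 10 µm spots and monitor for 500 seconds, extending one to 1–2 hours. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). Water-washed stock provides a positive control. Coat your tips when the purified gel shows no recovery, and otherwise repeat steps 2–5.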